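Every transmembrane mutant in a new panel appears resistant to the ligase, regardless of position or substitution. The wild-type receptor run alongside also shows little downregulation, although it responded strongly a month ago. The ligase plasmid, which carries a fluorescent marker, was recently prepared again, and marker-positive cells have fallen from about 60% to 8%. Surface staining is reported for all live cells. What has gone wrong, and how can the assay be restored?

Your ligase transfection has most likely failed because of the new plasmid prep. With only 8% of cells expressing it, untransfected cells swamp the readout, so even wild type looks resistant. The mutants can't be judged yet.

Reanalyze your files, gating on marker-positive cells. If wild type is downregulated there, delivery is the problem. Then transfect old and new preps side by side. If only the new one fails, check its concentration and supercoiling on a gel, and make an endotoxin-free prep from a sequence-verified colony. If both fail, thaw fresh cells and replace the transfection reagent. If marker-positive cells don't respond, sequence the whole plasmid.

Repeat the panel once wild type responds, collecting at least 5,000 marker-positive cells per sample and normalizing to a marker-only or inactive ligase control.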